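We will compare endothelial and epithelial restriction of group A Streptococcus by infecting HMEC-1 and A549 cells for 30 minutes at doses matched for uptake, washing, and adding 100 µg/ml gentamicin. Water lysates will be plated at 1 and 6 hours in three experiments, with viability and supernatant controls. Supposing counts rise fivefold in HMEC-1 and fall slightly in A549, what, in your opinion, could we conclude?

I start with what a colony represents: a viable coccus or chain that was sheltered from gentamicin and released by lysis. Could that number rise fivefold without intracellular growth? Extracellular multiplication is unlikely in 100 µg/ml gentamicin, and the supernatant plates check for it. Chain fragmentation could inflate counts, but it would have to increase about fivefold over time in just one line, despite identical handling. Two or three doublings in five hours is a much easier explanation.

Next I ask what I would see if A549 cells had no restriction at all. Their counts should rise too, unless something removed the bacteria. Streptolysin O damages membranes, so infected cells could admit gentamicin or detach, making a permissive line look restrictive. To account for the whole difference, that would have to remove more than 80% of the expected A549 yield while largely sparing HMEC-1. Damage on that scale should show in membrane-integrity measurements and cell numbers, provided a reasonable share of cells is infected.

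Gentamicin also enters intact cells slowly by pinocytosis. However, the exposure is short, the drug works poorly in acidic compartments, and the HMEC-1 bacteria are growing under the same concentration. I would allow it a modest contribution, but it is unlikely to create the entire contrast. Repeating with a lower maintenance concentration after the initial kill would check this cheaply.

With similar one-hour counts and clean controls, I would conclude that this strain multiplies inside HMEC-1 cells, whereas A549 cells hold its net numbers in check over six hours. The slight fall could reflect either stasis or growth balanced by killing, so I wouldn't call it clearance. The result supports weaker restriction in this endothelial line, while identifying the mechanism or generalising to endothelium would take further experiments.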